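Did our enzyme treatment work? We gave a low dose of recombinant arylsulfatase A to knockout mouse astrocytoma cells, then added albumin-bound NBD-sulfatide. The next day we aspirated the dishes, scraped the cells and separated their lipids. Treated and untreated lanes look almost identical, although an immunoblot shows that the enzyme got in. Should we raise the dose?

Best answer: Fix the assay first. Most labeled breakdown products are exported, so you probably aspirated your evidence. Albumin also limits the substrate supply. Expect it to deliver only a quarter to a third as much as cationic FuGENE HD, which likely packages the negatively charged lipid into complexes that stick to cells. That estimate rests on little evidence, so check uptake per milligram of protein and viability with both carriers.

Take up 5 nmol of dry NBD-sulfatide in 1.5 µL methanol and combine it with 1.5 µL FuGENE HD. Add this to one subconfluent 35 mm dish in medium without phenol red. After 6 hours at 37 °C, wash, replace the medium, and collect it 18 hours later.

Recover its lipids on conditioned C18, rinsing with 4 mM HCl and eluting with 1:1 chloroform/methanol. Dry, redissolve, and develop by TLC in 190:9:1 chloroform/methanol/acetic acid alongside NBD standards. Successful correction should yield labeled galactosylceramide and fatty acid, while untreated cells should release almost none.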